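If two protein samples look alike on a detergent agarose gel, you would think they held similar assemblies. But that gel preserves only detergent-resistant material and resolves small species poorly, so large differences in small assemblies go unseen. What you see is whatever meets the method's entry requirement.

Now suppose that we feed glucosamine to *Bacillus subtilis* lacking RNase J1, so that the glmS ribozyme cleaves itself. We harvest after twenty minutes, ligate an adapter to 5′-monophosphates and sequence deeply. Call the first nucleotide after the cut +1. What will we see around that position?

We have an entry requirement again, and anything failing it will seem absent. The ligase is our gel, and the ribozyme's product, with its 5′-hydroxyl, is our fragile assembly. So perhaps you predict an empty track. Or perhaps you expect the cell to phosphorylate the end and give us +1.

Both guesses miss something that you simply have to be told. In this strain, an activity nobody has identified takes off two nucleotides and leaves a monophosphate. We get essentially nothing at +1 and a clear peak at +3. Read it literally and you have both the position and the original chemistry wrong. To find the real cut, use end-enriched sequencing with cDNA circularization, which needs no phosphate on the RNA, and look two nucleotides upstream of the ligation peak.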